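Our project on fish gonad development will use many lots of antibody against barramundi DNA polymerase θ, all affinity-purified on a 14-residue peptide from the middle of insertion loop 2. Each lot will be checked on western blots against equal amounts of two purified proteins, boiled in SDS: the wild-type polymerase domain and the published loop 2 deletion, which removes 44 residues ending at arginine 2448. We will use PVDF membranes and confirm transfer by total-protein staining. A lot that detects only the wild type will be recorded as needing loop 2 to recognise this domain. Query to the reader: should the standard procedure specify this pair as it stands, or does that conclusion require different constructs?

If a lot lights up the wild type and leaves the deletion lane blank, what besides a need for loop 2 could be responsible? The dullest explanation is that less deletion protein reached the membrane. Equal amounts of purified protein and a total-protein stain after transfer deal with that, and would also reveal gross degradation. Losing 44 residues removes about 5 kDa from a large domain, which should scarcely alter its retention on PVDF.

The more interesting rival is that the deletion disturbs folding and destroys an epitope somewhere else. That would matter in a native binding assay or an activity measurement. Here both proteins are boiled in SDS, and the antibodies were selected on a short peptide, so recognition should rest on linear sequence. Some refolding on the membrane is possible, but a distant conformational epitope is a strained explanation for a lot purified on loop 2 itself.

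Then I wonder about the boundaries. Does a deletion ending at arginine 2448 remove all fourteen residues? A 44-residue cut should take out the middle of the loop, though I have no sequence here to align. If some of the epitope survived, however, the lot would tend to detect both proteins and would not receive this label. The new junction likewise could only add a signal. Neither produces a misleading wild-type-only result.

Finally, I check how much the record claims. It says that the lot needs loop 2 to recognise this domain. It does not identify contact residues or promise specificity in gonad extracts. A smaller deletion or point mutants would map the epitope more finely, but the statement does not depend on that, and repeating the test across many lots does not change its logic.

The standard procedure should specify this pair as it stands. I am confident that a wild-type-only signal, with the planned loading and transfer checks, supports recording that the lot needs loop 2 to recognise the domain on western blots. No different constructs are required.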